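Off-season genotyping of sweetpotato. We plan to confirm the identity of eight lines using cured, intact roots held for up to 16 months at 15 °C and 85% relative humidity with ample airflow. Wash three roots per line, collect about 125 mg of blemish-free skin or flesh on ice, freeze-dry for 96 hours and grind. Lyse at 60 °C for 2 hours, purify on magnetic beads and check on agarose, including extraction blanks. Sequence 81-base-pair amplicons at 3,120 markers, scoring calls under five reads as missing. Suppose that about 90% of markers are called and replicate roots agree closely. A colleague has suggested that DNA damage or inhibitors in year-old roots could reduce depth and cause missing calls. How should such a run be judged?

The run should be judged a success, and its genotypes can be used to confirm the identity of the eight lines. A call rate of about 90% gives roughly 2,800 markers per sample, far more than are needed to tell sweetpotato clones apart, and close agreement among replicate roots shows that the calls are reproducible.

The colleague's concern would matter if storage had broken the DNA into pieces too short to amplify, or if enough inhibitor had survived purification to suppress PCR. Neither is likely here. A cured, intact root at 15 °C and 85% relative humidity is a living organ whose cells continue to maintain their DNA. It loses water and starch over the months, but sound tissue still yields long DNA, and blemished areas are being avoided. The amplicons are also only 81 base pairs long, so even DNA fragmented to a few hundred bases would supply ample template. Roots do contain polysaccharides and phenolics, particularly in the skin, but bead purification removes most of these.

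The results themselves test the suggestion. Serious damage or inhibition would leave many markers below five reads and produce patchy, discordant profiles among roots of the same line. The run shows neither pattern. Around 10% missing calls is ordinary for a large amplicon panel, since some primers amplify weakly or mismatch particular lines. Even if storage accounted for a few of those gaps, losing a few markers out of thousands would not change an identification.

With the extraction blanks clean as expected, compare each line with its reference profile at the markers called in both. Accept the identity where agreement is about as close as that among replicate roots, and treat a clear, consistent mismatch as a mislabelled or different clone. There is no need to repeat the work with fresh tissue because of the age of the roots.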